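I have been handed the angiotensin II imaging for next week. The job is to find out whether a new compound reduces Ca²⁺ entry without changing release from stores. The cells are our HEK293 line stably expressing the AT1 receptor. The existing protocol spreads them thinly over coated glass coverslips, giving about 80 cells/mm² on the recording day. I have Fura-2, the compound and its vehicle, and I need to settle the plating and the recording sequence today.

Thin plating with an angiotensin II readout makes me pause. In primary adult mouse cardiac fibroblasts, about five days of sparse growth on glass produces myofibroblast-like cells that release less Ca²⁺ and may show no entry. With those, I would seed 10,000 cells in a 10 µL drop to keep the local density above roughly 300 cells/mm².

These are HEK293 cells, though. They are an established line that does not undergo that fibroblast conversion, so I have no reason to borrow the density target. Separate cells will be easier to outline, and I will keep the existing plating.

1. I will spread one suspension evenly over all the coated coverslips and let the cells attach and grow for the usual time.
2. On the recording day, I will load Fura-2 AM, wash, and allow time for the dye to de-esterify.
3. I will pretreat with compound or matched vehicle for equal times, alternating between them so that time since loading does not favor either group.
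4. I will outline healthy individual cells, choose an empty background region, and record a baseline with 340 and 380 nm excitation.
5. I will switch to Ca²⁺-free solution and apply 100 nM angiotensin II to record the release peak.
6. Once that peak has subsided, I will restore 2 mM Ca²⁺ with the agonist still present to record entry.
7. After background subtraction, I will measure each rise in the ratio from the level just before it. I will average cells within coverslips and repeat on independent culture days.

The vehicle coverslips need to show both phases before I interpret the compound. If it then lowers the second phase and leaves the first intact, I will report reduced entry with preserved release.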